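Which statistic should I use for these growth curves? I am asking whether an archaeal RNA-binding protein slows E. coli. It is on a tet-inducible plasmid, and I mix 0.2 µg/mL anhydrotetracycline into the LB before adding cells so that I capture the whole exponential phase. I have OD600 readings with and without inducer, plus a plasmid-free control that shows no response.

Your cells meet the inducer at inoculation. That can slow a strain carrying just the vector while sparing plasmid-free cells, so your control cannot exclude it. Adding an equally inhibited vector control could instead bury a real effect.

Move induction to OD600 0.5, splitting at least three cultures each of construct and empty vector into treated and solvent halves. After two hours, compare log2(treated OD / solvent OD) between strains. Lower construct values indicate inhibition. Confirm that the vector's curves overlap, because 0.5 may not work in every host.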